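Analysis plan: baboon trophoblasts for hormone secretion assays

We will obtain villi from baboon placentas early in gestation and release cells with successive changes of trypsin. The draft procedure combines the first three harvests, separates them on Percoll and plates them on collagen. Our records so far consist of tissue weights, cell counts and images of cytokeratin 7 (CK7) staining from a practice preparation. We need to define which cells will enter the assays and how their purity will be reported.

Each harvest samples whatever the enzyme has loosened by that time, so composition can change along the series. In early rhesus villi under mild trypsin, the first three rounds can give sparse cells, many expressing both CK7 and vimentin. Rounds 4–8 can give far more cells, at 90% purity or better after Percoll and plating, with little stroma. That evidence is limited and may not transfer to baboons, so we will run a pilot before fixing a cutoff.

We will collect eight rounds separately at 37 °C: 10 minutes in 0.1% trypsin and 10 minutes in 0.2%, both unshaken, then six agitated 30-minute rounds in 0.2%. After Percoll and 24 hours of culture, each fraction will be co-stained for CK7, vimentin and nuclei.

Purity will be 100 × (CK7-positive cells − double-positive cells) / total nuclei, since CK7 alone would conceal the double-positive population. We will pool rounds reaching 90% that also yield, attach and thaw well. Falling yield or rising vimentin-only cells will define the endpoint.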